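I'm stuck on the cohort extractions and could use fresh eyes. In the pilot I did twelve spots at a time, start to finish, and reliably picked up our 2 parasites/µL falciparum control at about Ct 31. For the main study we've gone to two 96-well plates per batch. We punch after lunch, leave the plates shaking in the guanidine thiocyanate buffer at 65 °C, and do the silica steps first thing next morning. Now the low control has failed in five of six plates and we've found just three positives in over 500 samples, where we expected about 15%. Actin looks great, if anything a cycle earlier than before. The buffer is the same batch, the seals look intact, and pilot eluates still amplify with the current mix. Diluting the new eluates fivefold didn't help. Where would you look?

I'd look first at the overnight incubation at 65 °C. That long in hot guanidine thiocyanate can make low-density parasite DNA undetectable while releasing more human DNA, which would explain both the failed controls and the earlier actin. The mechanism is unknown, but even short DNA targets are vulnerable. Your dilution and pilot eluate checks argue against inhibition and bad mix.

To confirm, extract four to six low-control spots under each of these conditions, with blanks. Run duplicate reactions and judge by parasite Ct, since actin hides the loss:

- Use the exact pilot method, to check that the control cards are still good.
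- Use plates with the pilot's lysis time and purify immediately, to test the format.
- Use plates with the current overnight incubation.
- Use plates with the pilot's lysis time, then freeze the lysate overnight at −80 °C.

If only the heated overnight arm fails, you have your answer. If all the plate arms fail, check the binding alcohol ratio, wash carryover and elution volume, and use the pilot format meanwhile. If everything fails, try fresh control spots and check how the cards have been stored.

The simplest fix is to punch in the afternoon, leave the punches dry and sealed with desiccant, and add buffer next morning. Lyse for one hour, or two if you need long amplicons such as kelch13, then bind, wash and elute immediately. It's uncertain when the loss begins, so stagger the plates to keep either from waiting. Rely on freezing only if that arm matches immediate purification, and redissolve any guanidine crystals before binding.

Pause cohort extractions until the low control passes on a couple of full plates, in both edge and centre wells, then keep it and a blank on every plate. Treat all the negatives so far as invalid, including those on the plate that passed. They will need fresh punches, because repurifying won't restore lost template, so check how much of each spot remains.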